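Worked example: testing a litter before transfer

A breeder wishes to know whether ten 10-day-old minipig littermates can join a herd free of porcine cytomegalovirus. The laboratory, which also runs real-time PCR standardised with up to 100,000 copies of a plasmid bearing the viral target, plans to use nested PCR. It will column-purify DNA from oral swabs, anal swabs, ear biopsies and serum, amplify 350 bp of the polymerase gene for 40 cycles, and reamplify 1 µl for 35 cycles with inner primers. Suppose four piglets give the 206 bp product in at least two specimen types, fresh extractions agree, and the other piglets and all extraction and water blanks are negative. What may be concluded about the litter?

I'll follow the target from piglet to gel. Viral DNA must first be present in the sampled material, then survive column purification and reach the PCR aliquot. An early or latent infection could be missed along that route, which weakens the negatives but cannot create positives.

Next I ask what could enter on the way. The plasmid standard could, if it spans the primer sites, and so could first-round product when tubes are opened to transfer 1 µl. After 75 cycles, a few molecules would suffice. But stray DNA should scatter across animals and blanks. Here it would have to select the same four piglets in several specimen types, then do so again in fresh extractions, while sparing six littermates and every blank. Contamination of the original specimens would survive re-extraction, but would need similarly improbable selectivity. I can reasonably set it aside.

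Finally, a 206 bp product requires both primer pairs to work at the expected spacing, which supports its identity.

I conclude that the four piglets are infected with porcine cytomegalovirus and that the litter should not join the free herd. The other six are exposed contacts with no virus detected, and this sampling does not clear them for transfer.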